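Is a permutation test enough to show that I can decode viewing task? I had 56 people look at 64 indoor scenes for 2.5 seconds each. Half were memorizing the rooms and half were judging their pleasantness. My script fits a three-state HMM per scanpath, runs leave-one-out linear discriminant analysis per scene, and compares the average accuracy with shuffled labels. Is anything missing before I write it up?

You need an outer loop over random seeds. HMM fitting starts from a random guess, and with scanpaths this short, identical data can look convincing on one run and nonsignificant on the next. Having 64 scenes does not guarantee protection. Your shuffles all inherit one set of HMMs, so they miss this variation entirely.

Settle on at least ten seeds now, then execute the whole script for each, including the fitting, with states ordered consistently. Feed the discriminant one principal component to start with, computing it and the scaling within each training fold, never separately by task. Shuffle participants' task labels about 2,000 times per seed.

Look at the shuffled accuracy before the real one. It belongs near 50%, and anything far above that points to leakage.

Your paper should list each seed's mean and median accuracy, shuffled baseline and p-value, including the disappointing ones. If they straddle your significance threshold, say that decoding is fragile. Also test fixation counts and durations, since poor decoding does not mean that the task left gaze unchanged.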